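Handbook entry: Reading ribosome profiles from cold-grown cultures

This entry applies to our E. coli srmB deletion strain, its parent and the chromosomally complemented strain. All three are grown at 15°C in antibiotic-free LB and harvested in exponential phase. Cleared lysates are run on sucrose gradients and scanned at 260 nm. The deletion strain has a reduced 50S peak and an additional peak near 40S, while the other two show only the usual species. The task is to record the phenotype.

1. Check what the cells were exposed to, because drugs with unrelated targets can add peaks. About one doubling in vancomycin at 15°C can produce a 40S particle, possibly through lysis. These cultures were growing without any drug, so that concern does not apply.
2. Overlay the traces, normalized to total A260 area, so that loading differences cannot explain the smaller 50S peak.
3. Compare the complemented strain, because its normal profile ties the change to srmB.
4. Record a large-subunit assembly defect, since 40S material accumulates at the expense of 50S. No antibiotic controls are needed.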